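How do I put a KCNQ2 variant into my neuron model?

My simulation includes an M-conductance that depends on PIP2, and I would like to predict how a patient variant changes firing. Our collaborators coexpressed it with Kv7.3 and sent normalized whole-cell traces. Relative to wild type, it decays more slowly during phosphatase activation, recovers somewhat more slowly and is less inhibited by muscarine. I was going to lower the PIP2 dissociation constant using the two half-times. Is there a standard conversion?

Don't convert those times, because you could predict the wrong direction of change in firing. A lower constant gives your neuron extra resting M-current, whereas a variant with those traces may need more PIP2 and pass much less current. Slowed exchange could blunt both depletion responses, so the muscarine result is not independent support.

Ask for absolute densities at +40 mV, with and without the lipid kinase PIP5K, using identical channel DNA amounts and subunit ratios. Get surface expression too. For variant and wild type, compute F = mean with kinase / mean without, and bootstrap the difference.

If the variant traffics normally, starts low and is fully rescued with a larger F, raise its PIP2 requirement in the model. Healthy basal current with smaller F justifies lowering it. Partial rescue leaves conduction, coupling or trafficking defects possible. Fit decay and recovery as separate kinetic terms in every case.

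The evidence for this reversal comes from just one residue, so request diC8-PIP2 concentration-response curves before fixing a numerical value. Meanwhile, simulate both directions and describe the variant only as less sensitive to depletion.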